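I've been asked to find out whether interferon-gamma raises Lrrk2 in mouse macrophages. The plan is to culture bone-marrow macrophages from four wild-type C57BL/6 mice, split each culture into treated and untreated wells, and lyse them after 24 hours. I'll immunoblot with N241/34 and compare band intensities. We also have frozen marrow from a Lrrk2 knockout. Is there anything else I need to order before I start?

The readout here is an N241/34 blot of cultured macrophage lysate, and that antibody detects native Lrrk2 in exactly this material.

I would worry about the choice of mouse if I were staining spleen cells with conjugated c41-2 for flow cytometry. There, wild types have too little Lrrk2 to stand out from knockouts. I'd then pilot with a positive control and consider WT-Lrrk2 BAC mice, subtracting knockout fluorescence and accepting that I was measuring overexpression. My blot doesn't share that detection problem, and a transgene would take me away from the question of how the endogenous protein responds.

So the ordinary design holds. I'll grow the knockout marrow alongside to confirm which band is Lrrk2, load equal protein, and use a gel and transfer suited to a very large protein. I'll keep exposures in the linear range, normalize each band to total protein, and calculate a treated-to-untreated ratio for each mouse.

I don't need another strain. I'll set up the four wild-type cultures on Monday.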